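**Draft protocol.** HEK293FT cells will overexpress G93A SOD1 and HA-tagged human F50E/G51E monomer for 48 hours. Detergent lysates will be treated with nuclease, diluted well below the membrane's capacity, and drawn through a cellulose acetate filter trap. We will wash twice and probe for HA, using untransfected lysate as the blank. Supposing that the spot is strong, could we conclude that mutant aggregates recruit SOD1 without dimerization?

**Comments.** Clogging, the familiar hazard of filter traps, is addressed by the nuclease and dilution. However, the design treats a modified subunit as something that can be trapped only by joining another protein's aggregates. Disrupting an interface may destabilize a subunit enough for it to clump independently, and a filter cannot tell whose clumps it holds. The HA spot could therefore exaggerate recruitment or mimic it entirely.

Untagged F50E/G51E, though almost normally folded when purified, is about as detergent-insoluble as the disease mutant A4V after 48 hours of overexpression in these cells. The reason is unsettled, and its fluorescent fusions give no warning, since they appear soluble. That behaviour concerns pelleting, so with your tag and filter it is a suspicion to test.

1. Filter lysate containing HA-monomer alone, beside HA-tagged wild type and A4V, matching expression, timing and detergent.
2. Accept retention as a readout only if the monomer's baseline is near wild type, whatever its appearance by microscopy.
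3. Otherwise, compare it with and without G93A at 24 and 48 hours, interpreting differences only as influence.
4. Test association separately with fluorescent fusions, using 0.1% saponin for 30 minutes before fixation, single-fusion controls and a tag swap.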